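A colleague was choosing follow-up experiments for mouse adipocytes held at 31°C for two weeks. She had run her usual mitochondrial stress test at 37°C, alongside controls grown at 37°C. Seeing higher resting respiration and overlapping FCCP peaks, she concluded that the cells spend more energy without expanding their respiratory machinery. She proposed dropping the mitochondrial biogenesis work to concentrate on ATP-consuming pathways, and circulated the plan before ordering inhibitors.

The biogenesis work should stay until she has measured both groups at 31°C. Her decision rests on the overlapping peaks, and a 37°C assay can produce those even when capacity has grown. Warming seems to drive cool-adapted adipocytes close to their ceiling, while controls also run faster than they would at 31°C. Her basal finding is sound, since that increase shows at either temperature.

She should run the two groups side by side at 31°C and at 37°C, allowing about 90 minutes to equilibrate without CO2 and titrating FCCP from a starting dose of 1 µM in each condition. After subtracting the rotenone/antimycin-resistant rate and normalizing to DNA, she should test whether the gap between maxima depends on assay temperature.

An advantage that emerges at 31°C would justify pursuing biogenesis, beginning with the mitochondrial-to-nuclear DNA ratio and respiratory complex subunits. For now, her proposal should say that basal respiration rose, that maxima were similar under conditions that can conceal a gain, and that capacity remains an open question.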